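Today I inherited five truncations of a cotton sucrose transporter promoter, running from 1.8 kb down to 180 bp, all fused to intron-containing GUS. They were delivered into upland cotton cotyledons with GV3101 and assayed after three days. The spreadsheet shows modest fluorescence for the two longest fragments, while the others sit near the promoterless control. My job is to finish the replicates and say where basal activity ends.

Each reading arises from two things: how much DNA the bacteria deliver and how well the fragment drives transcription. GV3101 performs poorly in cotton cotyledons, so my three blank fragments may simply be weak. More replicates would leave them just as faint.

I will move the whole series, including the promoterless control, into LBA4404. That should give around tenfold more signal than GV3101, or fourfold more than EHA105. The evidence for those sizes is slim, so I will first try the longest and shortest fragments, harvesting on days three, four and five.

Then I will assay at least three seedlings per construct on the best day, calculate 4-MU per minute per milligram of protein, and subtract the control.

The price is more wound-responsive transcription, which Silwet L-77 would also raise, so I will leave Silwet out. I will check GhWRKY40 against GhUBQ7 in inoculated and untreated seedlings. If a decisive truncation removes W-boxes, I will repeat that pair in EHA105 with 0.01% Tween 20 before calling the difference basal regulation.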